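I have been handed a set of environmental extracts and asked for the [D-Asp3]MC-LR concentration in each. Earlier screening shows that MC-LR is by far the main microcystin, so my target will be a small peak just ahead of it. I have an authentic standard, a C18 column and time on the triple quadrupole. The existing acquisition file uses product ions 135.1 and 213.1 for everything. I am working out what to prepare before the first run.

What else could weigh the same as my target? With so much MC-LR present, I have to allow for dmAdda isomers, which are short of one methyl on the Adda backbone. They can coelute with it and make both generic ions, so neither retention nor ion ratio would warn me. At equal response, my fractional error would be interferent divided by analyte. A trace therefore matters when the target is itself small.

I need fragments that show where the methyl is missing. I will quantify with 981.5 → 539.3 and qualify with 375.2. I will also acquire 553.3, 361.2 and 585.3, whose joint appearance under the peak would point to dmAdda. Since [Dha7]MC-LR shares 539.3, I must confirm that it separates, using MC-LR as its rough marker.

Sensitivity will drop, so I need fresh quantitation limits and perhaps longer dwell times. I cannot predict how much interference these extracts hold. I will calibrate 539.3, 375.2 and 135.1 independently and look for samples where the first two agree but 135.1 runs higher.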